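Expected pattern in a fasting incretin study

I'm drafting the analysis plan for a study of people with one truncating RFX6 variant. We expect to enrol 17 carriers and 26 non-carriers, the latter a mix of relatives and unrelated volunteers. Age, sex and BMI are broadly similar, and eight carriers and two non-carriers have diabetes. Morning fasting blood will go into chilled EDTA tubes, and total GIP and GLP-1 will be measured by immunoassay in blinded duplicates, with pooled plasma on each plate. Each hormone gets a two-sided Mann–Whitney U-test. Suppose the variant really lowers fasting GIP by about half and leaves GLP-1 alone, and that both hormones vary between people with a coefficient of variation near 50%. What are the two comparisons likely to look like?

A coefficient of variation of 50% corresponds to a standard deviation of about 0.47 on the natural log scale. Halving GIP shifts it by 0.69, or roughly 1.5 standard deviations, so a randomly chosen carrier would fall below a randomly chosen non-carrier about 85% of the time.

The groups differ in diabetes prevalence, at 47% against 8%, which could produce a difference unrelated to genotype. With a gap of about 39 percentage points, however, diabetes would have to lower fasting GIP roughly sixfold to mimic a halving of the geometric mean, or raise it similarly to erase one. Fasting GIP is generally unchanged or modestly raised in diabetes, so this is implausible. Treatment matters somewhat more for GLP-1, because metformin can raise it, but a 30% rise in treated participants would shift the group comparison by only about 10%. Recording medication and repeating the comparison in those without diabetes would be sufficient.

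The tubes raise another question, since EDTA does not inhibit DPP-4, which clips both hormones. Total assays recognise the clipped forms as well as the intact ones, so this has little effect on the measurement. Chilling and prompt separation limit other degradation, and any proportional losses to tube surfaces would affect both groups alike. Fasting concentrations are low, but they are normally measurable with total assays, and a few carrier values at the detection limit would still rank low.

GIP should therefore be clearly lower in carriers, with a median about half that of non-carriers and some overlap between individuals. A typical result would be U near 65 out of 442 pairs, with p of the order of 0.0001 and power above 95%. GLP-1 should show broadly overlapping distributions and, most likely, a non-significant test. Its ratio will be uncertain by roughly 30%, so that result would argue against a comparable halving without excluding a small change.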